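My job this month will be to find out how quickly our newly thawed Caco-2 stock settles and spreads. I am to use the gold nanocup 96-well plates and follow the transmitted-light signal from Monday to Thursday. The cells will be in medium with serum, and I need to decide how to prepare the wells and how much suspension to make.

I could trust serum to make the gold sticky, but Caco-2 cells hold better and signal more strongly on polyethyleneimine (PEI) than on bare gold, poly-L-lysine or collagen IV. I'll apply 100 µg/mL PEI for two hours at 37°C and rinse twice with sterile water, as unbound polymer is toxic. I need 20,000 cells per well, since half that gives a sparse signal. Labs differ in their results, so Monday's plate will include bare wells. If PEI beats them on signal and coverage with healthy cells, it becomes my default.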